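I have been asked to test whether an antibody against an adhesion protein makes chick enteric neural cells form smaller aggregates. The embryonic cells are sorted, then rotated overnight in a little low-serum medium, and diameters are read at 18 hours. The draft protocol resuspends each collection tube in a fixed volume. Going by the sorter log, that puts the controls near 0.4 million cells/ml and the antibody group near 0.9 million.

Above all, I must bring both groups to one density. I will pool the cells, count them after recovery, dilute to 0.3 million cells/ml and only then split them for treatment. Around that value, a modest counting error should hardly move diameter.

It is tempting to think that extra cells would mean more collisions and bigger aggregates, making the draft a conservative test. But crowded quail enteric cells tend to make smaller, far more plentiful aggregates. If chick cells do likewise, an inert antibody would appear to work.

That expectation rests on a single laboratory's work, and the chick threshold could differ, so I will add untreated tubes at 0.4 and 0.9 million cells/ml. Every tube gets the same speed and duration.

For sizing, I will allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish, swirl, and measure 50 or more aggregates under 20× phase contrast. I will set inclusion rules beforehand, log small or ragged clumps separately, and repeat with fresh preparations.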